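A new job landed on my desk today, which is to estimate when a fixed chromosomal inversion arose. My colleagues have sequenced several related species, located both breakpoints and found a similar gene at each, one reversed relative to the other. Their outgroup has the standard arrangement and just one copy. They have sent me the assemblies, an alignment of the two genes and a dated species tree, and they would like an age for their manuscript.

My instinct is that one event made both the inversion and the extra copy. Yet a tandem pair could have formed after the outgroup diverged and been pulled apart by the inversion much later. I would see the same picture. Such breaks happen too readily for parsimony to settle this, though the evidence is too narrow to supply a frequency or correction factor.

So I will first score every species for the arrangement. The carriers' common ancestor gives my younger limit, and their split from the closest noncarriers gives the older one, barring ancestral polymorphism.

Next I need more than the gene alignment. I will compare both whole breakpoint regions with the standard arrangement. Duplicated spacer DNA and broken genes would point to staggered breaks. Two whole genes would make me suspicious, and adjacent copies in a close noncarrier would be strong evidence of earlier duplication. A tree including neighboring family members and outgroup genes will help place it.

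Only then will I compute T = K/(2r), from corrected synonymous divergence and the per-lineage neutral rate. Unless both structure and species limits support a shared origin, T is just a rough ceiling, and even that assumes no later gene conversion.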